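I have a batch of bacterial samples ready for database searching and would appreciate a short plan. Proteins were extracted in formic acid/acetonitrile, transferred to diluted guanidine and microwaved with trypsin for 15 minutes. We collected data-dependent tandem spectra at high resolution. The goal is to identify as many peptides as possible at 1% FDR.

Begin by allowing five missed cleavages and peptides up to about 6,000 Da, widening length and charge limits accordingly. Fast, heated digests can consist mainly of partly cleaved peptides, which the usual limit of two silently excludes. Admitting them should give two to three times the identifications, though support for that estimate is limited.

To check, plot M = z × (m/z − 1.0073) for all fragmented precursors, including unassigned ones, looking for a substantial population beyond 3,000 Da. Then vary only the limit, from two to five or beyond, and keep the smallest value where counts level off.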